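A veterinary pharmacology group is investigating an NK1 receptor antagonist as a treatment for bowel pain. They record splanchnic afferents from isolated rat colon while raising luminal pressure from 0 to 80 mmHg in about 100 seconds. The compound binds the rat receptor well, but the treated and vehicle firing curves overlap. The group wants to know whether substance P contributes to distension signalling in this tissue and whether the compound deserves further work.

**1. Do the overlapping curves rule out a contribution?**

No. A brief ramp can be noxious yet probably release too little substance P for an antagonist to have anything to block. In mouse colon, prolonged high-pressure filling reveals an NK1-dependent component of roughly a third of the response.

**2. What should the group do next?**

They should add atropine and nifedipine (10 µM each), run two mild 0-40 mmHg reference ramps, and treat separate preparations with compound or vehicle. With treatment continuing, they should run one 0-120 mmHg ramp lasting about 10 minutes. Mouse colon needs about 1 mL/h, so they must find a rat rate in pilots and fix it for all ramps. They then compare curves and areas of 100 × (firing − resting firing) / (peak increase in the second reference ramp).

**3. When would a negative result be believable?**

It would count only if an established antagonist, at a concentration effective on rat NK1 receptors, reduced firing without changing compliance. This check matters because the mouse evidence is thin and may not transfer.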